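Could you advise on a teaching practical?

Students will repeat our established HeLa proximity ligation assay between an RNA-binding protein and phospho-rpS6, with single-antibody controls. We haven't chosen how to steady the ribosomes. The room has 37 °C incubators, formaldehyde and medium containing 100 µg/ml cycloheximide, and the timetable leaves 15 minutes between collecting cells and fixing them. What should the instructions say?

Stray dots are the common worry with beginners, but your controls will reveal those.

You would be treating live cells just before observing them, and that can change their behaviour. APOE3 astrocytes, for instance, give inflated calcium signals minutes after serum is removed, probably for want of lipoproteins.

The corresponding trouble here needs a harsher treatment. Emetine, or an hour of cycloheximide at 200 µg/ml, can lower the dots while inducing eIF2α phosphorylation, probably because arrested initiation changes the association.

Your medium and timetable give the mild exposure that preserves this signal in HeLa cells without inducing that marker. Have students add the warmed cycloheximide medium, incubate for 15 minutes at 37 °C, and fix promptly. They can then stain as usual and expect roughly the untreated signal.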